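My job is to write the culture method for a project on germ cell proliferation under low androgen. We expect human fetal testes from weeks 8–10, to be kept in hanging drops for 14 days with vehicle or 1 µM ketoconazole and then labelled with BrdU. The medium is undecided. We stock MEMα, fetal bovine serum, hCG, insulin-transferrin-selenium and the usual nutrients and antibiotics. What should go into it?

My instinct is to supply everything the tissue would meet in the body. But some supplements simply keep cells alive, whereas others turn up the activity I'm trying to turn down. With the second kind, whatever capacity escapes an inhibitor may be worked hard enough to cover the loss.

On my shelf, that describes hCG, which drives fetal Leydig cells. It can wipe out measurable suppression by ketoconazole, probably through this sort of compensation. I could spend weeks counting labelled germ cells in two groups with similar androgen levels, then wrongly report that deficiency makes no difference. The evidence is thin and labs don't all agree, so I'll have to measure the deficiency myself. Nor can I assume a small dose of hCG is harmless, as that isn't known.

The base medium will therefore have no hCG or LH. I'll use MEMα with 10% serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Vehicle and drug drops will both contain 0.1% DMSO. A few other fragments from each fetus will get 1 IU/mL hCG, purely to show that they can respond.

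I'll replace the 40 µL drops every 48 hours and pool each fragment's medium for LC-MS/MS. At these ages, without hCG, testosterone should be about 70% below the same fetus's vehicle mean. Counting starts once I've confirmed a fall.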